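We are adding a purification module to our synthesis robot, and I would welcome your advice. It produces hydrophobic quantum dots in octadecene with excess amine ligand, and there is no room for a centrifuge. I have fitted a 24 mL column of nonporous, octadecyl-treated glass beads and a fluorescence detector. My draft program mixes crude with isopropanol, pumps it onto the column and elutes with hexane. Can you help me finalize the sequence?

Replace isopropanol with methanol at the loading step. The beads retain dots through a film of oil, which forms when the surrounding solvent is immiscible with the crude. Dissolving that oil leaves agglomerates with little to anchor them. This is the trouble with ethanol loading, and it probably applies to isopropanol too. You can check by shaking crude and spare beads with each solvent under ultraviolet light and seeing which makes the beads glow.

Have the robot measure VE, the volume that elutes 99.5% of a dye pulse's integrated signal, and then program these steps.

1. Prime the bed with methanol.
2. Deliver 2 mL of crude with methanol at up to 10 mL/min, filling no more than three quarters of the bed with fluorescence.
3. Continue with about 2 VE of methanol.
4. Run about 0.5 VE of ethanol. It extracts more strongly, so end it if the detector rises.
5. Collect the fluorescent hexane eluate.

Expect cleaning comparable to one precipitation and spin, and confirm it by gas chromatography, since experience across formulations is limited.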